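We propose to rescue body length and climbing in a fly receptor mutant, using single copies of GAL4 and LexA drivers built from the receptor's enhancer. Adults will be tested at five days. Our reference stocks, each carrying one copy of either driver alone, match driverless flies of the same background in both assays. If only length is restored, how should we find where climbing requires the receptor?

Two tests with a part in common can fail together because of that part. Here it is the enhancer, and such a fragment can itself impair a behavior, hiding rescue while morphology recovers. The sign of that would be poor climbing in flies carrying only a driver. Your reference stocks are exactly those flies, at the right dosage and in the right background, and they climb normally.

Incomplete cell coverage is therefore a sensible first hypothesis, and I would pursue it in the ordinary way. Compare the drivers' patterns with an endogenous receptor reporter, choose lines covering the cells they miss, and repeat the rescue. If broader coverage doesn't help, turn to timing, dose and isoform.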